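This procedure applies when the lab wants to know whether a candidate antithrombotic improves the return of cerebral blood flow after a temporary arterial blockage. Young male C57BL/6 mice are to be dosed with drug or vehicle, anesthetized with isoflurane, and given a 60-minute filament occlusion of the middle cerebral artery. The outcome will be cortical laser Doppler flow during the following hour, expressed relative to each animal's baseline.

Prepare collagen-coated filaments for this work. With uncoated nylon, controls regain roughly 85% of baseline flow by themselves, and a working drug can be missed. Coating brings that figure down to about a third.

1. Arrange monitoring, supportive care and humane endpoints for a severe stroke, because coating roughly doubles infarct volume.
2. Heat-blunt a 6-0 nylon filament, so that its tip is less likely to puncture the vessel.
3. Dip it repeatedly in 1 mg/ml Chronolog collagen suspension and air-dry it, aiming for about 5 µg of collagen by weight. This step creates the deficit against which the drug is tested. Thrombosis that persists after withdrawal is the likely reason, though a bulkier or rougher tip could instead restrict flow through injury and swelling.
4. Use identically prepared filaments for drug and vehicle animals, since the coating itself changes the outcome.
5. Dose before occlusion. Inhibiting the neutrophil protease cathepsin G at this stage improves reflow, so the deficit is at least partly preventable. The same cannot be assumed for later dosing or conventional antiplatelet agents.
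6. Record a baseline, insert the filament, and confirm that flow falls below 20% of baseline. An incomplete occlusion could otherwise pass for good recovery.
7. Withdraw the filament at 60 minutes and record for 60 more, which is the period in which the deficit is established. Check that the common carotid is untied, the vessel is not perforated and the probe has not moved, because each fault can produce a misleadingly low trace.
8. Compare recovery between treated and vehicle mice, and report any advantage as improved reflow, since Doppler does not detect thrombi. If the project needs to claim an antithrombotic effect, collect direct evidence that controls form cerebral thrombi and that the drug reduces them.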